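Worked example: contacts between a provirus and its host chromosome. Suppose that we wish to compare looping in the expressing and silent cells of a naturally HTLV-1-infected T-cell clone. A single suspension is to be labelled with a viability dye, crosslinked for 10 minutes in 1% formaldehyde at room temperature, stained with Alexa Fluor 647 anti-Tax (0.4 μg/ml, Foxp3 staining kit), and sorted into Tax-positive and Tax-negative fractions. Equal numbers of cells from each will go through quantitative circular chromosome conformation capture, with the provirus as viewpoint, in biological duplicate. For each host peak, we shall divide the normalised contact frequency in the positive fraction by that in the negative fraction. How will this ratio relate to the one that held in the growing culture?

The measured ratio should approximate the one in the growing culture, so a value of 0.5 would mean that the contact was about half as frequent in expressing cells.

We might wonder whether the staining creates a difference of its own, since permeabilisation disturbs nuclei and the antibody binds mainly in the positive cells. To distort the ratio, it would have to rearrange contacts, or change their recovery, in one fraction more than in the other. However, formaldehyde has crosslinked the chromatin before the antibody arrives, and an antibody attaching to fixed Tax has no plausible way to build or dismantle loops. The kit's buffers could affect digestion or ligation efficiency, but both fractions meet them in the same tube for the same time, so such effects should largely cancel on division.

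The ratio therefore reflects the relative contact frequencies at the moment of fixation, within the sampling noise indicated by the duplicates. Peaks above 1 were more frequently contacted in expressing cells, and peaks below 1 in silent cells.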